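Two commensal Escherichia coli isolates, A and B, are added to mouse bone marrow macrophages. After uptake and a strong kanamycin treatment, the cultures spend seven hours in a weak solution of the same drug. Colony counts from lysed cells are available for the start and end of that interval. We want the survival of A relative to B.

Let a baseline population N₀ change at net rate r inside the cells, so that N(t)/N₀ = exp(rt). Pinocytosis brings kanamycin into macrophages, adding a loss rate k, treated here as constant for simplicity. Measured survival becomes S = exp[(r − k)t], and therefore

S_A/S_B = exp[(r_A − r_B)t] × exp[(k_B − k_A)t].

We want only the first factor. The second cancels when drug losses are equal, which equal doses do not ensure. Thus isolates with identical r can diverge steadily. Nor can we borrow k from a cell-free test, because a dose that scarcely kills in medium can still lower intracellular counts. No correction factor is established, so we must remove the continuing exposure.

Apply a dose verified to kill both isolates within two hours, wash three times, plate baseline lysates, and continue without any antibiotic. Then calculate S = N(t)/N₀.

This introduces one assumption, that extracellular growth is negligible. Test it by plating supernatants throughout, requiring small counts per well relative to lysates. For bacteria confined to phagosomes, the size of k is uncertain, so assess it using parallel wells with and without drug.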